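In genomic prediction for simulated pig-like populations, a tuned random forest predicts breeding values more accurately than GBLUP when a purely additive trait has about 50 QTL. The advantage is greater with only 1,000–2,000 reference animals, and at heritability 0.1 than at 0.5. For such a trait, choosing GBLUP because effects are additive and records are few and noisy therefore costs accuracy.

At heritabilities of 0.1–0.5, QTL number largely decides the ranking in these populations. Forest accuracy falls by roughly 0.1 between 50 and 5,000 QTL while GBLUP's barely changes, and the forest's lead is already gone at 100. Residual neural networks beat GBLUP at 50–100 QTL, but need about 10,000 reference animals or more. Among these methods, GBLUP remains the right choice for thousands of QTL, and for 100 QTL with a small reference population. Support vector regression is consistently slightly worse than GBLUP.

A likely explanation for the forest's advantage is that trees split early on markers near large QTL, whereas GBLUP assumes many small effects. The gain may owe nothing special to trees, however, so a sparse linear model such as BayesB could do as well or better.

Expect forest predictions to be too compressed, even when they rank animals better. Regressing true on predicted values gives a slope above one for forests and near one for GBLUP. Rescale forest predictions whenever their magnitude matters, as in a selection index.

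In a simulation, one way to compare models is to cross QTL number with reference size and heritability, nesting smaller sets within larger ones. Tune on a separate replicate, fit every model to the same remaining replicates, and correlate predictions with true breeding values in a later generation. Report each scenario's slopes and paired accuracy differences from GBLUP, with standard errors.

The advantage is not established for real traits, including those with major genes on a polygenic background, or when true breeding values are unavailable for tuning. For such data, fit GBLUP, a forest and BayesB to older generations, tuning only within them. Compare accuracy and slope in the newest generation, ideally against progeny-proven breeding values, because scoring against phenotypes can reward non-additive effects. Switch from GBLUP when the gain exceeds sampling error, preferring BayesB if it matches the forest.

Whenever a trait plausibly has only a few dozen QTL, include a tuned forest in your comparison, especially when the reference population is small and heritability is around 0.1.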